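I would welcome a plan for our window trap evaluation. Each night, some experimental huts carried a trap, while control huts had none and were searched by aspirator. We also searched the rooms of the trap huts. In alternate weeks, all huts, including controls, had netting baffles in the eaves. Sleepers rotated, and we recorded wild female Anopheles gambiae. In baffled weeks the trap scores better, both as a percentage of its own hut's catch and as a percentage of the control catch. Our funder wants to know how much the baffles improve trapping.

The figure your funder needs is the ratio of nightly trap catches with and without baffles. Both of your percentages have denominators that baffles can shrink. If fewer mosquitoes get through the eaves, the rooms and control huts yield fewer, and an unchanged trap catch earns a much better score.

First, make a table of mean catches per hut-night under each eave condition. Include the trap (T), its room (R), their sum and the control huts (C). Put any culicines in a separate table.

Second, estimate the baffled-to-open ratio for each count, with a confidence interval. Allow for hut, sleeper and seasonal trend. Because all huts switched together, treat weeks as the replicates for the baffle effect.

Third, take both scores apart using the pooled means. The odds ratio for T/(T+R) equals the trap ratio over the room ratio. The fold change in T/C equals the trap ratio over the control ratio. Halving the control catch therefore doubles that score with no help from the trap.

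Fourth, write what the counts support. Should T be similar or lower while R and C fall, tell the funder that the scores rose because fewer mosquitoes were found in the rooms, and that increased capture was not demonstrated. A reduced total despite obstructed exits points to restricted entry, which you should label a possible explanation because arrivals were not counted. Should T rise with a steady or larger total, you can reasonably propose diversion into the trap.

Finally, give expected performance from whichever eave condition resembles homes in your area, mentioning that escapees are missing from the figures.

The evidence for this effect comes from short trials, and other teams do not consistently find it. Check whether your control catches drop in baffled weeks, and whether the interval for T leaves room for a real benefit.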